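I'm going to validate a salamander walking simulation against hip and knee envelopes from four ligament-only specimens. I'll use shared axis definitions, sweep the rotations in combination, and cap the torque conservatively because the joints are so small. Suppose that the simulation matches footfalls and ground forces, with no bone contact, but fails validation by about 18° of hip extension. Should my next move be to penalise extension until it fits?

That would assume that the reference is right and the thing being tested is wrong. Yet your reference is a set of extremes from a few cautiously loaded samples. Limits like these can be too narrow, and forcing agreement with them transfers their error into the model.

The penalty would pull the femur forward at the end of stance, and you could trade a realistic stride for a distorted one that passes.

Real salamander walking can overshoot the cadaver extension limit by roughly 20°, despite methods as careful as yours. Specimens can disagree by twice that. We have few observations and no settled explanation, but 18° alone can't exclude your gait.

So examine the envelope first. Look at how densely you sampled near the disputed pose, and what torque ended those sweeps. If the specimens permit, push somewhat harder, discarding any trial with loosening or tearing. If caution set the edge, it should move outwards. Then drop each cadaver in turn and see how far it exceeds the other three. If your excess is comparable to the specimen variation, leave the gait unpenalised, report it as beyond the sampled range but not excluded, and seek whole-stride X-ray kinematics from living animals to test it.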